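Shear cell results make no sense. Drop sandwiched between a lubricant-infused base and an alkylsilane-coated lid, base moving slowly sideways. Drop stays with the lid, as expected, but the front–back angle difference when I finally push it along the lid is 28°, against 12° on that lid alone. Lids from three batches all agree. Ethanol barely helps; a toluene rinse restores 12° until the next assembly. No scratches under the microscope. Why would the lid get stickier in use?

Most likely lubricant is travelling from the base to the lid and pinning the drop there. Many lubricants, particularly silicone oils, spread over a water drop as a thin cloak, giving them a route to the upper contact line. That fits all three batches behaving alike, toluene working where ethanol doesn't, and the problem returning on reassembly.

Oil only makes a surface reliably slippery when it forms a stable, continuous layer, as it does in your base's texture. Even silicone oil may only partly wet a flat alkylsilane coating, leaving a small ridge that pins the edge, or patches that catch it. The ridge also distorts the apparent angles, and oil lowers the drop's effective tension, so 28° versus 12° need not mean proportionally more force.

To confirm it, take a used lid off and measure it with a fresh drop, both on the old track and well away from it. A sticky track points to transport by the drop. Stickiness everywhere suggests oil spread during handling or crept over the spacers. As a control, assemble and dismantle the cell without a drop, then test that lid. Keep the drop volume and speed the same throughout. The ridge may be too small to see, so dye the lubricant to confirm transfer, and check whether it beads on a spare lid.

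Next, vary the sliding speed over at least a factor of ten, since it's less certain how a ridge behaves under shear. If the difference falls towards 12° as you slow down, viscous drag in the ridge dominates, so run slower or use a thinner oil. If it stays high, the cause is pinning by the ridge or patches, and slowing down won't cure it.

For the next run, drain or spin excess lubricant off the base, keep the spacers dry, and rinse the lid in toluene, then ethanol, before drying it. Measure promptly and record the time since contact. Less oil slows transfer but won't prevent cloaking, so a truly clean lid needs a lubricant that doesn't spread on your liquid, meaning a negative spreading coefficient. If you can't change lubricant, let the lid reach a steady state and use its hysteresis measured in the cell for your analysis. Track the angles and contact line positions together, because an oiled lid may have no fixed advancing and receding angles.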